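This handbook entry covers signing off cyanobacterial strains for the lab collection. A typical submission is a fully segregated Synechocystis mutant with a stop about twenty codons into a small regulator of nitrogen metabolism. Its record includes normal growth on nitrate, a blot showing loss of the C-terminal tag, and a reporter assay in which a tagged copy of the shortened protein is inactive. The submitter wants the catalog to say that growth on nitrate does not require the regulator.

Record the requirement as unresolved until these steps are complete. The blot misses the upstream peptide, and tagging that peptide may destroy its activity. Evidence for this is limited, so check each allele.

1. List the upstream peptide and any products of downstream in-frame starts, because either could function.
2. Build a null that makes none of them, sparing overlapping genes. Removing only the first start may leave a shorter protein.
3. Assay the exact untagged allele alongside the null, wild type and an empty control. This matters most, because it tests what the strain really makes. Keep transcripts similar to limit RNA effects.
4. Calculate (null − mutant)/(null − wild type) from normalized reporter signals. Near zero supports loss, and near or above one indicates retention.
5. Accept tagged results only if they match untagged ones, since any tag at either end could interfere.
6. Grow the null on nitrate. Normal growth establishes dispensability under those conditions. If only the null struggles, test rescue with the untagged fragment to confirm that it supplies the function.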